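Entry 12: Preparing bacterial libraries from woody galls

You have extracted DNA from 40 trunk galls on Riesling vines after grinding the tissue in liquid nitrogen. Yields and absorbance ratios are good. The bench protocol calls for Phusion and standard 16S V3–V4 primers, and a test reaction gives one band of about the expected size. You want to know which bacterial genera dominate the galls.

Likely problem: A clean band can be mostly chloroplast product, because standard primers amplify both host organelles.

Remedy: Using an alignment with the host's organelle genes, end the reverse primer on a conserved bacterial base that chloroplast lacks at that position. One terminal mismatch can almost abolish chloroplast amplification without a blocking oligo.

Essential precaution: Expect Phusion's proofreading activity to remove that base and undo the selectivity. Have the last two bases joined by a phosphorothioate bond in your first order, or switch to non-proofreading Taq. Laboratories do not all agree, and one exception in grapevine galls remains unexplained, so test your own combination.

Verification: Check database coverage with no mismatches permitted in the five terminal bases. Cyanobacteria will largely drop out, and Chloroflexi, Planctomycetes and Synergistetes may be underrepresented. Then sequence several extracts with the old and new primers, tallying bacteria and each organelle separately.

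Interpretation: Once suppression is confirmed, 30–90% bacterial reads is a provisional expectation. Most other reads will be mitochondrial. If chloroplast remains abundant, inspect the alignment, oligo specification and enzyme before continuing.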